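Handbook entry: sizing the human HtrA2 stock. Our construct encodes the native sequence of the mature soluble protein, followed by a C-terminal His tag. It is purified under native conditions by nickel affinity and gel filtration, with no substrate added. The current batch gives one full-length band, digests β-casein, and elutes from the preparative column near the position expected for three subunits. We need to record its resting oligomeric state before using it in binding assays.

An HtrA subunit count needs a separate wild-type control when it comes from a catalytic Ser-to-Ala variant, because that substitution can promote assemblies that the resting enzyme does not form. This stock has the native sequence and is active, so that concern does not apply. Size it in the ordinary way.

1. Equilibrate an analytical sizing column in the assay buffer and run the standards. Plot log mass against elution volume, since a calibration holds only for the column and conditions used.
2. Thaw an aliquot, spin it, and measure the concentration of the supernatant. Spinning removes precipitate that could foul the column.
3. Inject equal volumes at 10, 50 and 200 µM, as stock allows. Leave out substrate, which can drive further assembly. Earlier elution at higher loads suggests concentration-dependent association.
4. Run the peak fractions on SDS-PAGE. This confirms that the protease stayed intact during handling and that the peak represents full-length chains.
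5. Read the apparent mass from the calibration and divide it by the sequence mass of one tagged chain. A steady ratio near three supports a trimer, in agreement with the established structure of human HtrA2.
6. Use multi-angle light scattering or ultracentrifugation if the ratio is ambiguous. Elution depends on shape as well as mass, so flexible proteins can appear somewhat large.
7. Enter the result as the resting state of the soluble enzyme, together with the buffer, pH, temperature and loading concentrations. These details let the next user judge whether it applies to their assay.

If the analytical runs agree with the preparative trace, record a trimer and begin the binding assays. No additional construct or refolding step is needed.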